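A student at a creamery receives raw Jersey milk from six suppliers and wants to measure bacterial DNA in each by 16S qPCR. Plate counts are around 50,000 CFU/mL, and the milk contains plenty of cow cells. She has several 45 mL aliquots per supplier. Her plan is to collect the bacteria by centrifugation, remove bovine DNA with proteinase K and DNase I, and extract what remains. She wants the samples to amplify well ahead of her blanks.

**1. What must go into the milk before it is spun?**

EDTA must go in first. She should add 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE to each aliquot, mix, and only then centrifuge for 20 minutes at 13,000 × g and 4 °C. This keeps casein from clotting with the bacteria.

**2. What would she lose by briefly treating the pellet instead?**

She should expect amplification roughly 1.6–2 cycles later. The signal ratio is (1 + E)^ΔCt, so at an efficiency E near 1 she keeps only a third to a quarter of her signal. Calculating that the pellet gets sufficient chelator does not make the routes equivalent. Remaining casein probably interferes with proteinase K, though whether recovery or amplification suffers is unsettled.

**3. How can she confirm the benefit, given that support for it is limited?**

She can prepare one supplier's milk both ways in replicate, comparing Ct against blanks and diluting templates to expose inhibition. Total DNA would mislead her, since successful host depletion reduces it about tenfold.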